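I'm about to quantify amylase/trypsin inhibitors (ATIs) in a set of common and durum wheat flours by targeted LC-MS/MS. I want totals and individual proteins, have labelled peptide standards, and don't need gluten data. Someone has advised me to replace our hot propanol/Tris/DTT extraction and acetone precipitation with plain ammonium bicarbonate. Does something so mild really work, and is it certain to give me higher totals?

Yes, bicarbonate works for extracting wheat ATIs, and in some common and durum wholemeals it does give higher totals. There, propanol reads markedly lower for 0.19, 0.53 and WASI, and also lower for CM1 and CM3, however good its bulk protein yield looks. It reads similarly for 0.28, CM2, CM16, CM17 and WTI, and much higher just for WCI.

A gain in every flour is not certain. Experience is mixed from one lab to another, and there is unmodified durum in which the totals don't clearly differ. Settle it for your material this way.

1. Pick a representative flour and weigh three 50 mg portions for each workflow.
2. For bicarbonate, give each portion two 30-minute extractions at 22°C in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. Centrifuge at 3,550 × g for 25 minutes, pool the supernatants and dry them under vacuum.
3. For propanol, give each portion two 30-minute extractions at 60°C in 1 mL of 50% 1-propanol in 0.5 M Tris-HCl, pH 8.8, with 1% DTT. Centrifuge at 3,750 × g for 25 minutes, pool, and top up to 2 mL. Add 6 mL of ice-cold acetone to 1.5 mL and hold overnight at −20°C.
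4. Digest both sets and measure them with your labelled standards.
5. Multiply the propanol amounts by 4/3 to cover the unused extract, and report everything per gram of flour.
6. Look at the total and each target, particularly 0.19, 0.53, WASI and WCI. This shows which workflow reads higher, though it cannot show that either recovers all the ATI.

You can keep your present workflow if it reads at least as high for your targets. Otherwise, move to bicarbonate and apply it identically to every flour.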